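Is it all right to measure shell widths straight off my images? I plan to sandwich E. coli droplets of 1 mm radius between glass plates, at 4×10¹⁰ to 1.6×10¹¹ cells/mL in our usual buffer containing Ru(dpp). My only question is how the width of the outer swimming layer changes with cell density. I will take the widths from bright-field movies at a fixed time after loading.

Yes, measure them directly. Droplets this large and dense develop an anoxic core of stopped cells, which causes trouble when fluorescence is converted to oxygen, since the dim core reads as oxygenated. Your widths come from bright-field, so dye intensity never enters the result. Trace the rim and the boundary where swimming stops, then average the radial gap between them. Early widths should scale roughly as one over the square root of density, halving across your fourfold range. Go ahead and plot width against density as planned.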